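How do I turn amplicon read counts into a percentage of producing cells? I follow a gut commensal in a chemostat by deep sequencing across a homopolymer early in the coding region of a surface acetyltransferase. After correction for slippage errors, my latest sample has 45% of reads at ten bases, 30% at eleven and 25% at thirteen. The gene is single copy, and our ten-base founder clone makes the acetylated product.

Most people would add up the in-frame reads and report 70%. That assumes the thirteen-base enzyme works, although it carries an amino acid that the founder's enzyme lacks. Even one more glycine in a glycine run can leave a transferase with no detectable product. This is known from just one enzyme, so yours needs its own test, and deeper sequencing cannot supply it.

Bin the reads by their difference from ten. No difference means predicted ON, a difference not divisible by three means OFF, and a nonzero multiple of three means unresolved. Your lower bound is the ON share, and your upper bound adds the unresolved share. Report 45% to 70% predicted active.

To close the gap, plate the culture and recover several thirteen-base clones, preferably from separate vessels. Assay acetylation alongside ten-base and eleven-base clones, and recheck the tract in the very cultures you assay. Confirm that negative clones still make the molecule that gets acetylated. If the product is consistently there, use 70%. If it is consistently undetectable, use 45%.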